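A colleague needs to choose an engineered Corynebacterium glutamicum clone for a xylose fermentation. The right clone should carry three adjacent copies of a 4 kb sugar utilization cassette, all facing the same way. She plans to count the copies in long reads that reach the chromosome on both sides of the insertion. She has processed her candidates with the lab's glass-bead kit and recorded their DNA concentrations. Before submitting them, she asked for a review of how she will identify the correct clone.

Counting copies this way requires intact molecules longer than 12 kb. Her kit may leave pieces of just 2–8 kb, so a correct clone could yield no spanning reads. She should size the DNA and, if it is short, extract again with Zymolyase. Simply dropping the beads and relying on detergent is unlikely to release it. Zymolyase's glucanase has no target here, but the product includes protease that may weaken the envelope.

For each clone, she should pellet 25 ml of saturated LB culture and add 2 ml of lysis mix: 30 units of Zymolyase 100T, 5 mM DTT, 2 mM EDTA, 250 mM NaCl, 1 mg/ml RNase A, and SDS, Triton X-100 and Tween-80 at 2% apiece. Half an hour at 50°C is followed by three hours at 37°C, gentle phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation.

The recipe is not widely validated, so she should first confirm fragments near 20 kb from one clone. Reads can be much shorter than the input, so she must still require both flanks in every read she counts.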